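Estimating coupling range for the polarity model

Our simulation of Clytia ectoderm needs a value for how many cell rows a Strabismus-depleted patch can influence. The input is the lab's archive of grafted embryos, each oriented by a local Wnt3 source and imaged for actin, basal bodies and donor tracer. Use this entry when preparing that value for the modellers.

1. Screen uncompressed actin stacks in three dimensions before opening the polarity data. Compared with ungrafted tissue, flag protrusions, rosettes and smooth borders encircled by elongated cells. This matters most, because badly integrated grafts can become aboral poles regardless of knockdown, and their long reach would inflate the estimate.
2. Fit only flush, unflagged grafts. Tabulate flagged ones for knockdowns and matched controls, since depletion might affect healing.
3. Record distance to the Wnt3 source. Proximity can mask reversal, so a nearby negative must not be entered as zero range.
4. Compute centroid-to-basal-body angles as atan2(Δy, Δx). List offsets under 1 µm as unpolarised, because their directions are unreliable.
5. Take circular means by row and side, and count the rows departing from controls. Produce one range per embryo, since adjacent cells are not independent.
6. Check the pattern. Expect aboral reversal with normal oral and lateral neighbours. A radial field calls for another look at tissue shape.
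7. Mark the value provisional until checked in flat, blastomere-injected mosaics, because the expected pattern has limited support.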